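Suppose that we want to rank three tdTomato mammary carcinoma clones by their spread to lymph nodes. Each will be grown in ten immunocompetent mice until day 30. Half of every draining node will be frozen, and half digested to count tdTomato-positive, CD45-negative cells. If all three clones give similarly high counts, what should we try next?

Before adding animals, notice that identity rests on one transferable protein. Bystanders that acquire a marker are filed under its maker's name. Natural killer cells, for instance, take CD3 from activated T cells during contact and are then mistaken for them.

Here every clone supplies tdTomato, and the bystanders are follicular dendritic cells. Their contribution can be large and similar across groups, flattening the ranking and suggesting that all three clones spread well.

These cells accumulate reporter independently of metastasis, and their lack of CD45 puts them inside the gate. Turn to the frozen halves and stain at least three separated levels for CD21/35 and IgD. Measure reporter on the CD21/35-bright follicular networks separately to see how much it contributes. Exclude it and macrophage puncta, then count intact, nucleated, reporter-filled cells blinded. Compare only mice with similar primary tumour sizes, and if the clones' sizes don't overlap, repeat with collection at a matched size.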